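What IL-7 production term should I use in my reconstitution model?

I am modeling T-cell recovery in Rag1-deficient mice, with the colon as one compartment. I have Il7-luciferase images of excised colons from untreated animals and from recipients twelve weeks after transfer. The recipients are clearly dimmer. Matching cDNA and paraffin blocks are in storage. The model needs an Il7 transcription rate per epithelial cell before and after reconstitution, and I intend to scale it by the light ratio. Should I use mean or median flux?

Whole-organ light is roughly proportional to producer number multiplied by promoter activity per producer. Neither its mean nor its median gives a per-cell rate, and using either could move your parameter in the wrong direction.

Without T cells, excess IL-7 enlarges the epithelium that produces it and apparently represses Il7 through the IL-7 receptor. Transferred cells consume the excess. By twelve weeks you can therefore have fewer producers, each expressing more. Imaging is dominated by the lost cells. Il7/β-actin largely cancels their loss, since target and reference RNA leave together, so it can rise.

Build the term this way.

1. Give the model separate variables for producer number and activity per producer. This is the change that matters most.
2. Section your blocks and measure crypt height, producers per crypt and the Ki67-positive fraction. Estimate relative producer number, allowing for any difference in crypt number.
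3. Divide the fold change in light by the fold change in producers. If, hypothetically, light fell to 0.6 of control and producers to 0.4, the per-cell multiplier would be 1.5. Your original plan would have entered 0.6.
4. Run Il7/β-actin on the matching cDNA. Expect a modest increase, and check that its direction agrees with step 3.
5. Inspect the sections for colitis, because leukocyte RNA can pull that ratio down. Cancellation also fails if the producers are a small, selectively lost population.
6. Fit the model with and without receptor-dependent repression. That feedback is inferred from genetic controls and bulk mRNA, and establishing a transcription rate change requires nascent RNA from sorted producers.

Labs have had mixed results, and the imaging evidence is thin, so take both direction and size from your own samples. If T-cell growth in the model depends on available IL-7 protein, constrain that separately, because neither assay measures it.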